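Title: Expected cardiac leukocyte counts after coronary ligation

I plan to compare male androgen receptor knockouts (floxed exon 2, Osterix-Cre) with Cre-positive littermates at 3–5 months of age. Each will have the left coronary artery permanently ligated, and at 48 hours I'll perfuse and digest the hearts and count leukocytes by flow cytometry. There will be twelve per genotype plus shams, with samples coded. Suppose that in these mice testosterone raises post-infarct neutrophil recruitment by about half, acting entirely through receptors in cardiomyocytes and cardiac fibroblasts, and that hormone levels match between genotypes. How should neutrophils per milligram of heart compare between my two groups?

Neutrophils per milligram should be about the same in the knockouts and their Cre-positive littermates. Both ligated groups should show a large rise over shams at 48 hours, with no systematic difference between genotypes.

The reason is where the receptor is deleted. Osterix-Cre acts mainly in osteoblast precursors and their descendants, including osteoblasts and osteocytes. It is not a driver for cardiomyocytes or cardiac fibroblasts, so those cells should keep their androgen receptors. With matched hormone levels, both groups receive the same testosterone signal in the heart, and both get the roughly 50% boost in recruitment. Removing that boost would lower counts by about a third, but this cross leaves it in place.

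Osterix-Cre also reaches some marrow stromal cells, which might make you wonder about neutrophil release from the marrow. For that to separate the groups, androgen signalling in those cells would have to contribute to recruitment, and you have specified that the effect runs entirely through cardiac cells. The transgene can itself affect early growth and bone development, but your controls carry it too.

Individual counts will scatter with infarct size and digestion yield, so the two means of twelve will not be identical. A null result would be fully compatible with testosterone having a substantial effect through the heart. To see that effect disappear, you would need to delete the receptor in cardiomyocytes and cardiac fibroblasts.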